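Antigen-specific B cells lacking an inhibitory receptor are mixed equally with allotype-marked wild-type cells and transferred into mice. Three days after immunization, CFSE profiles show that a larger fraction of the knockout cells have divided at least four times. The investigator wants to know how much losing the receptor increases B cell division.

Both populations draw on limited T cell help, so either fraction can move. Call the knockout fraction M and its partner's P. Matched, parallel wild-type:wild-type transfers supply their counterparts, W and Q. Rearranging the control-corrected gap gives

(M − P) − (W − Q) = (M − W) + (Q − P).

The right side is knockout gain plus partner loss, so an identical gap can arise from either. Estimate each term separately across mice, with confidence intervals. Only M − W measures how much more the knockouts divide under competition.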